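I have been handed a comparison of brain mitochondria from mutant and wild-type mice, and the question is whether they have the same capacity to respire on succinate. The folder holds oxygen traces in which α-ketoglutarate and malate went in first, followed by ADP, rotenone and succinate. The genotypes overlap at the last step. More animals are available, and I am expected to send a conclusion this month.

If I wrote "no difference" today, I might be mistaking shared inhibition for equal capacity. My instinct is that rotenone wipes the slate clean, but it only limits oxaloacetate production from malate. There is also the aminotransferase reaction:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Loading the chamber with α-ketoglutarate favours oxaloacetate, which inhibits succinate dehydrogenase. That is the probable reason such runs can reach only three fifths of the glutamate rate, or less, and lose a moderate genotype effect. Neat traces and ample ADP would not warn me.

Above all, then, I need fresh runs with glutamate. I will use 10 mM glutamate plus 2 mM malate and leave α-ketoglutarate out. After 2 mM ADP and 10 mM pyruvate, I will read complex I-linked respiration. Next come roughly 1.5 µM rotenone and 10 mM succinate, and I will wait for the plateau before adding atractyloside for the non-phosphorylating rate. I must titrate to be sure those doses are enough.

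Support for this effect is limited, and oxaloacetate's role is unproven, so I want to see the suppression in our own material. Part of each isolation will get a separate α-ketoglutarate run. One minus the ratio of its succinate rate to the glutamate run's gives the fraction lost. Does the genotype gap depend on the background? If the mutants lose a different fraction, a blanket correction would mislead me, so I will not rescale the old traces.

I will cross-check with glutamate present and succinate added ahead of rotenone. For a specific defect, I would expect normal complex I-linked and complex IV rates and a higher ratio of complex I-linked to complex II-linked respiration. I need absolute rates alongside control ratios, which can miss a parallel fall, and a direct assay before I implicate the enzyme.

The genotypes could still agree. Meanwhile, my update will say "succinate-supported respiration with α-ketoglutarate, malate and rotenone" and warn that a difference may be hidden.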